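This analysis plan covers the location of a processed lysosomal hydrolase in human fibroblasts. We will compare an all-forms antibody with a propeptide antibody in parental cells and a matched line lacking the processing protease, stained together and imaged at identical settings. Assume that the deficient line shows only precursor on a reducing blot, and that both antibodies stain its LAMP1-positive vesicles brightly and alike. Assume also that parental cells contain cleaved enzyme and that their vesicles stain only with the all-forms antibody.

**Basis for interpretation.** Assigning a cleaved form from absent precursor staining is unsafe when the antibodies also disagree without detectable cleavage, as total and loop antisera against TRAP do in MDA-MB-231 cells. Here the deficient line already answers that concern. It contains precursor alone, and the propeptide antibody detects that precursor clearly in the relevant compartment under our conditions. The disagreement appears only alongside cleavage, so we will use the standard comparison without adding controls.

**Measurements.** We will outline each cell's cytoplasm in summed z-stacks and express punctate staining as 100 × standard deviation / mean pixel intensity. We will use the original stacks to calculate each antibody's three-dimensional Pearson correlation with LAMP1. Both measures will be summarized by antibody and cell line for each independent culture.

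**Reporting.** Images of the two lines will appear together with their blots, so that readers can see the basis for the assignment. Parental vesicles detected only by the all-forms antibody will be provisionally assigned to the cleaved hydrolase.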